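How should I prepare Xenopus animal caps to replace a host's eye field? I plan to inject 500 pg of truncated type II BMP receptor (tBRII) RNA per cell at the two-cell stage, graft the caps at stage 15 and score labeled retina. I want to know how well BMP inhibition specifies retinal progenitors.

Best answer: People usually treat tBRII as BMP-specific, but it also suppresses Activin/Nodal signaling in caps. Blot stage 15 caps for phospho-Smad1/5/8 and phospho-Smad2 beside tracer-only controls. If both fall, try less RNA, though no selective dose may exist. Failing that, switch reagents or report dual inhibition.

Blocking both pathways makes frog retina efficiently, yet represses eye-field genes in at least one adherent human embryonic stem cell line. Labs get differing results, so verify yours. For reliable grafts, add 1 ng of truncated Activin receptor RNA per cell and call it dual inhibition.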